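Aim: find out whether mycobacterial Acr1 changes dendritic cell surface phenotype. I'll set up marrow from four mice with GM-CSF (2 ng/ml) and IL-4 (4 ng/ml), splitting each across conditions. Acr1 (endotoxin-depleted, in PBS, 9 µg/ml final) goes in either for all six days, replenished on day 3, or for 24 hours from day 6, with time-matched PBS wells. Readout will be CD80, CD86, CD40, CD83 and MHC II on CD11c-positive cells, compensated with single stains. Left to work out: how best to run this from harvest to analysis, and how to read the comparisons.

GM-CSF and IL-4 generate CD11c-positive cells over about six days, many still immature. Maturation raises MHC II, CD80, CD86, CD40 and CD83. Continuous Acr1 therefore tests an effect on differentiation, while late addition tests activation of cells already formed. Flow cytometry measures each cell separately, so fewer cells does not in itself mean dimmer staining.

Could six days of protein kill enough cells to mimic suppression? Acr1 is a small heat shock protein, here at roughly 0.5 µM, endotoxin-depleted and in PBS, so extensive killing is unlikely. Dead cells would also have to stay in the analysis to drag the signal down, and routine live gating removes them. The design can stand.

I'll harvest continuous wells on day 6 and late wells on day 7, each with its PBS partner. I'll collect floating and loosely attached cells identically, pipetting gently in cold buffer, and count them. Next come a fixable viability dye in protein-free PBS, Fc block, and titrated antibodies for about 30 minutes at 4 °C in the dark, followed by two washes. Instrument settings stay fixed across days, with single stains for compensation and fluorescence-minus-one controls for gates. I'll gate on scatter, singlets, live cells and then CD11c, collecting at least 10,000 events in the last gate.

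For each marker I'll record median fluorescence and percentage positive, along with CD11c frequency and the MHC II-high fraction. Each Acr1 sample is compared with the same mouse's time-matched control, using paired analysis of log intensities with n = 4. I'll show all four ratios with a confidence interval and adjust for testing five markers.

A coordinated rise after 24 hours means Acr1 promotes maturation. A fall after six days means cells developing in it acquire a less mature surface phenotype. Seeing both would mean that its effect depends on the timing and length of exposure.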